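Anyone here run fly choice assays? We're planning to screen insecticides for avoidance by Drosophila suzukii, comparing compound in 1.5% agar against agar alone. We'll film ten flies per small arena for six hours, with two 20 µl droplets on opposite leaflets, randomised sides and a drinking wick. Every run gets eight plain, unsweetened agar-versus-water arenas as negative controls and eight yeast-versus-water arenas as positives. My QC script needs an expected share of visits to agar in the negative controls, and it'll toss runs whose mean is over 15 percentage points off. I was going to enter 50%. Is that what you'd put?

A 20 µl water droplet on a leaflet can spread, roll off, be drunk or evaporate, and over six hours it may shrink considerably, depending on humidity. The agar droplet also loses water, but it stays in place as a gel and eventually a film. The two sides therefore offer different targets, and the difference can grow during filming.

The flies can also use them differently. They can stand on agar and probe it, and mated D. suzukii females may lay eggs in it even without sugar. The wick reduces thirst, but that removes a main reason to visit the water while leaving those reasons to visit agar. Randomising sides deals with lighting and position, yet a preference for gel follows the gel. The yeast controls show that flies respond to an attractant, which says nothing about whether agar and water are equivalent.

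All of this reaches your script as a share of visits with no particular reason to centre on 50%. If the true share were 70%, for example, you would discard most healthy runs and keep those in which flies happened to discriminate least. I can't tell the real figure from the design. You could measure it in a pilot, but it might move with humidity and sex ratio, and it would describe a comparison your screen never makes, since the test arenas have agar on both sides.

So change the negative controls to two identical plain agar droplets, with one randomly designated as the test droplet before filming. Drying, texture and egg laying then apply equally to both, and the expected share follows from symmetry. Enter 50% for visits to that designated droplet.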